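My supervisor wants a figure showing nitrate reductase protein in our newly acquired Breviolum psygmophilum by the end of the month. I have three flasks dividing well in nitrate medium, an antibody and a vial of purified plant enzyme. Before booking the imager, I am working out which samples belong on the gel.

Ordinarily I'd pellet well-fed cells, reasoning that they need the enzyme, but Symbiodiniaceae settled on nitrate often give faint or missing bands. I could waste the month repairing a blot that works. What I need are starved cells that have just received nitrate again.

So I'll keep one replete pellet per flask and wash the rest into nitrogen-free medium. Four days later, I'll collect a baseline and distribute each culture among 500 μM nitrate, 500 μM ammonium and no addition. Both darkness and ammonium weaken the response, so the nitrate portion stays ammonium-free and all portions get around 150 μmol photons/m²/s. I'll pellet and lyse at hours three and six. That timing may not suit this species, so I'm leaving a week to adjust it.

The plant enzyme goes alongside. I'll plot the background-subtracted 110 kDa band relative to cytochrome f at 32 kDa and check specificity by peptide competition. The replete lane stays in the figure, with a legend explaining that an undetectable band doesn't rule out nitrate assimilation.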